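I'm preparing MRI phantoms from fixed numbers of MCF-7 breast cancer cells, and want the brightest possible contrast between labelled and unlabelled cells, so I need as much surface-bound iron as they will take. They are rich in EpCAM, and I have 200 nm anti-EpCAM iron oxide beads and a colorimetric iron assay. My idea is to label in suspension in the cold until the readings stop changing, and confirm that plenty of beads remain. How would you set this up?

I would build in relabelling from the start, because steady readings and leftover beads don't demonstrate full cells. Human T cells and monocytes given 150 nm beads once can end up with only a third to a half of what they could carry. Your line and beads may behave differently, and a few tubes will tell you.

Set up replicate tubes, each with a million cells and 16 µg of beads in 100 µL of PBS plus 5% BSA. Give them 30 minutes at 4 °C with a mix every 10 minutes. Spin down, resuspend with 48 µg and incubate again, then do third and fourth rounds with 16 µg apiece. Include a first-round tube at 32 µg too.

Withdraw a tube at each stage, wash it twice and measure iron. Do the same with an EpCAM-negative line, since clumped beads and accumulating background can imitate improved labelling. A single incubation using the combined dose and time might work equally well; that remains open.

If both the doubled dose and fresh beads bring no gain, label once. Otherwise, make your phantoms using as many rounds as it takes for specific iron to level out.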